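A blot showing the gene regulator YAP1 in a cell's soluble fraction invites the conclusion that little was on chromatin. In fact, YAP1 lets go during lysis and washing. Histones, the usual control, hold tight and reveal nothing amiss. Crosslinking the intact cells preserves the association.

The bacterial enzyme complex formate hydrogenlyase can be just as deceptive. Purified in an oxygen-free atmosphere containing hydrogen, it is uniform and has high hydrogenase activity, yet retains only traces of its FdhF subunit. Hydrogen may loosen that contact, though this is unproven.

A preparation can therefore pass its quality checks on the strength of its core while losing its outer members.

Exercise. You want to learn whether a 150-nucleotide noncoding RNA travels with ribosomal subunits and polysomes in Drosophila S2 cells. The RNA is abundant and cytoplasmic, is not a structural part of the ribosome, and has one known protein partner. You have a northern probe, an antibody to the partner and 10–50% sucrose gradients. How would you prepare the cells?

Solution. Ribosomes correspond to the histones and the enzyme core, and the RNA may correspond to YAP1 or FdhF. If it detaches on the way, it will look free beneath a perfect absorbance trace. For this fly RNA that is only a suspicion, so include an unfixed sample and see whether RNA and partner separate.

Neither comparison supplies a dose. It is a particular finding, so far for one RNA in one cell line, that retention can need about 2% formaldehyde, far above usual polysome practice.

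After cycloheximide treatment, fix cells in serum-free medium for 10 minutes at room temperature with 0, 0.5, 1, 2% and one higher concentration. Quench with 100 mM glycine. Heavily fixed cells resist detergent, so sonicate on ice, which should leave polysomes detectable. Divide the RNA signal at 40S and heavier by its total. If fixation raises this proportion, go up until it plateaus or lysis becomes limiting, and accept the broader peaks.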